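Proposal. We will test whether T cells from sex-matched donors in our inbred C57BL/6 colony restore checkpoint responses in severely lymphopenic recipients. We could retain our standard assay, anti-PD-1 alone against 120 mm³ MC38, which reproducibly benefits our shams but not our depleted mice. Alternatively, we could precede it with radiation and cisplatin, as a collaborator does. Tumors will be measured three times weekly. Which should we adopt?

Review. Rejection of the transferred cells is no concern with syngeneic, sex-matched donors.

Any rescue experiment relies on an assay that registers the defect, and one that everybody passes or everybody fails cannot do so. Anti-PD-1 alone can have this weakness: tiny MC38 tumors may respond despite depletion, and larger ones may resist even in shams. Because laboratories differ, each must check its own conditions.

The applicants' standard assay already meets that check. At their starting size, shams benefit and depleted mice do not, so there is a deficit to repair. Chemoradiotherapy is useful when antibody alone fails to separate the hosts, and here it would only add toxicity and narrow the conclusion. I recommend anti-PD-1 alone at 120 mm³, compared with isotype in shams, depleted mice and depleted mice given T cells.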